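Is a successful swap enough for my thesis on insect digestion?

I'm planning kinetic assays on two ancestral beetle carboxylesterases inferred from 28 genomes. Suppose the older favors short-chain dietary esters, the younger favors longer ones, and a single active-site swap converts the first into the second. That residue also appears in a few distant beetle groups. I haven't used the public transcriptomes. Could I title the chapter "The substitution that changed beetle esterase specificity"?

Hold off on that title. Your swap would show that the substitution is sufficient, while the title also says when it happened.

Those claims come apart in the salicylic acid methyltransferases of flowering plants. There, H150M can recreate an ancestral shift but drop off the relevant branch once more sequences are included, even though the shift itself remains. Probably the few sampled descendants acquired the residue separately and the reconstruction treated that as one old change. Differences in alignment, tree or model are also possible, and enzyme assays can't distinguish these explanations. How often this happens in other families isn't established, but a residue that recurs across beetles is good reason to check.

The essential job is to gather every homolog you can, transcriptomes included, and put them through exactly the pipeline you used before. Look at the posterior probabilities for your site at both ancestors. Does the older one still lack the residue, and does the younger still have it? Count how many times it originates across the tree.

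Next, run the original 28 sequences and a few random subsets to learn whether the assigned branch tracks sampling. Then try another reasonable tree or model. Expect the computing to take hours to days.

Should the substitution move, one practical option is to infer both ancestors again from the full collection and relist their differences, remembering that these are still estimates. You could first assay those within 10 Å of the substrate and conserved in most descendants. That shortcut has only thin support from the plant enzymes, could overlook distant sites, and tells you nothing about dates.

Let the outcome choose your wording. With a stable placement and one origin, say "likely historical cause." With a later placement, say "sufficient" and test the new candidates. With too few homologs, or an answer that wavers between runs, trees or models, say "sufficient, timing unresolved."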